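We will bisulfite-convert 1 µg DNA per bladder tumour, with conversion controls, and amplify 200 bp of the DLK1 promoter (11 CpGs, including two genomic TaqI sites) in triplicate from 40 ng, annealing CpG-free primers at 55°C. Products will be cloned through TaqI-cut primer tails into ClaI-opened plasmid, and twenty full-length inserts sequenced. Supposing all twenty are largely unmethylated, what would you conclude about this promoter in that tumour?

Let's write out the TaqI site, TCGA, and take it through the protocol. If its CpG is unmethylated, bisulfite and PCR turn it into TTGA, and the site disappears. If it is methylated, the C survives and the product still reads TCGA. So our two internal sites persist only in products from molecules methylated at those positions.

Now we add TaqI to cut the primer tails, and it cuts those internal sites too. Unmethylated products stay whole, with ends ready for the ClaI vector, while methylated products fall into pieces. Those pieces can be cloned, but we discard them by choosing full-length inserts, and correct reassembly during ligation will be rare. Any methylated CCGA also converts to TCGA, adding further cuts.

How strong is that selection? Suppose half the molecules are methylated and each site is cut with roughly 90% efficiency. Only about 1% of methylated products escape both cuts, so twenty unmethylated clones is the likeliest outcome. Without selection, its probability would be about one in a million. Because neighbouring CpGs tend to share their methylation state, the other nine will look unmethylated too.

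We could also get some PCR preference for unmethylated templates at 55°C, but that is probably minor beside the digest. Our conversion controls and triplicates would look fine throughout, because the loss happens afterwards.

So we can conclude only that the sample contains some largely unmethylated copies, which might even come from stromal or immune cells. The tumour's promoter could still be heavily methylated. We should reclone the undigested product by TA or blunt-end cloning, or sequence it directly. As a quick check, we can run TaqI-digested product on a gel, where internal cleavage fragments will reveal the methylated molecules that our cloning excluded.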